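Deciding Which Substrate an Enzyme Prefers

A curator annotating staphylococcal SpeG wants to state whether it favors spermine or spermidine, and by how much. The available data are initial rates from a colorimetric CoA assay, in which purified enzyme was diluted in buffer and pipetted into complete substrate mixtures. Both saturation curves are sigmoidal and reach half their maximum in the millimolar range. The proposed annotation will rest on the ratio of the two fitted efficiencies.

These rates should be remeasured before any ratio is taken. SpeG binds polyamine at an allosteric site between subunits, and enzyme diluted without it can appear roughly a thousandfold less efficient. The loss need not be equal for two substrates, so it cannot be assumed to cancel. Millimolar half-saturation and a sigmoidal spermine curve are the warning signs.

Prepare a separate enzyme stock for each polyamine, including it at 4 mM in storage and 0.4 mM in the 40× working stock. Dilute twentyfold into twice each test concentration, and pre-incubate until further waiting leaves the rate unchanged. Start with an equal volume of 2 mM acetyl-CoA, limiting consumption to about 10%.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S includes the 10 µM polyamine carryover and K is the half-saturating concentration. Spermine should become hyperbolic, whereas spermidine can retain n near 2, so express preference as rates per enzyme at stated concentrations.

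The priming mechanism is unproven, and the predominant cellular state is unknown. Include matched unprimed controls, and record the order of addition in the annotation.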